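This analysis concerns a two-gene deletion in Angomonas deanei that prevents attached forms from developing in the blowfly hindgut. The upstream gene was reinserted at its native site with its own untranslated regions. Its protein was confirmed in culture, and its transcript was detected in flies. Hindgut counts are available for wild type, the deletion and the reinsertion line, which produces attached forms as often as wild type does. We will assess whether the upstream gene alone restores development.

We will compare the proportion of attached forms across lines, treating each fly as the unit and accounting for feeding batch. Culture protein and insect transcript would be inadequate support for interpreting a failed rescue, because protein can still be missing inside the insect. That would call for staining gut-derived cells beside a whole-locus add-back. This construct restores development in the fly, so there is no failure to explain. We will report differences with confidence intervals and describe the upstream gene as sufficient in this deletion background, without further staining.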